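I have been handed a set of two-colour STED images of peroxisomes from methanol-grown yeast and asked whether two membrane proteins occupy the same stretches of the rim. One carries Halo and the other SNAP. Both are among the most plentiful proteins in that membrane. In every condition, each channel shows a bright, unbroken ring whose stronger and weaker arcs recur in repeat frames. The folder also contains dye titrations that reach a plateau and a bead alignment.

Does either channel need replacing? I would use confocal GFP for a partner so scarce that STED reduced it to chance dots, because that noise drags correlation towards zero. Here, though, both proteins are plentiful and both rings are unbroken, which indicates dense labelling. The repeat frames also show that photon noise is small. Switching would only cost me resolution.

I will keep both STED channels, trace each rim, sample the two intensities along it and calculate Pearson's r. Then I will compare the distribution with that from circularly shifted profiles.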